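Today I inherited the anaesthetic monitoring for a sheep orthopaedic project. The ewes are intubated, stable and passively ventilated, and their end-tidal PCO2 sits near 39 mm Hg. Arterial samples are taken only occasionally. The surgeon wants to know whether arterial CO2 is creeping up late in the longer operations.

That 39 could hide a rise, and I shouldn't model the shortfall as fixed dead space. In humans, pausing and then exhaling slowly abolishes the average gap, probably through gas equilibration and fuller emptying. With veterinary agreement, I'll set a 4-second expiration, hold end-inspiration for 10 seconds, read the end of the first exhalation, and restore ventilation. Limited human evidence puts that value 1–2 mm Hg above arterial, with an SD around 3. Sheep may differ, so I'll check against arterial blood drawn just before holding.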